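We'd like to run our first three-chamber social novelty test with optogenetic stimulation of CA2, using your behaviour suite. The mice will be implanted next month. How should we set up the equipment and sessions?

I'd start with stimulation during the novelty phase only, comparing opsin mice with identically illuminated fluorophore controls, about 12 per group. I'm assuming ChR2, and you'll need to confirm that your suite's configuration can send TTL triggers to the light source.

- Allow three to four weeks for expression, then handle and tether daily for five days.
- Use a roughly 60 by 40 cm arena at an even 20 to 30 lux, with an overhead camera and rotary joint. Doorways must be open at the top for the cable.
- Habituate stimulus mice, matched for sex and age, to wire cups with tops that prevent climbing.
- Run ten minutes each of habituation, one mouse versus an empty cup, and familiar versus novel mouse. Counterbalance sides and clean between subjects.
- Pilot 473 nm light at 3 to 5 mW from the tip, with 5 ms pulses at 10 to 20 Hz, alternating 30 seconds on and off. Cover the connector and implant, and watch for seizures.

Stimulate during the first encounter instead if your question is encoding. Triggering near a cup gives tighter timing, but needs a place preference control. To test whether CA2 is necessary, use inhibition.

Score sniffing blind, since it is more sensitive than chamber time, and verify placement afterwards. While you wait for surgery, check that unimplanted mice show a novelty preference in your setup. Repeat that check in tethered, opsin-free pilot mice on your light schedule. Flashes during scoring might distract them and leave little preference to reduce, though that's uncertain for social tasks. If the light removes their preference, try it during the first encounter.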